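In Yersinia growing in low calcium, a compound can cut type III secretion by 30–50% without detectably changing a yop promoter reporter or secretion gene mRNA. Such a compound can still reduce effector delivery into host cells. Screening with the reporter and measuring secretion only on hits discards it unseen.

The reporter likely senses secretion inhibitors through feedback from secretion to transcription. This feedback may require a strong block, roughly 70% or more. Alternatively, it may depend on which step is blocked, in which case even potent inhibitors could be missed.

Either way, measure secretion directly for every compound. A secreted YopM–β-lactamase fusion detects inhibition that the reporter misses, at the cost of a spin and a transfer.

1. Pregrow the fusion strain in low calcium at 26 °C. In 384-well plates, treat 25 µl with 50 µM compound or DMSO alone, then shift to 37 °C for two hours.
2. Spin for five minutes, then mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin.
3. Read absorbance at 490 nm after 30 minutes, and set your cutoff from replicate noise.
4. Exclude toxicity and β-lactamase inhibition. Confirm hits on gels, examining several secreted proteins, because inhibition varies between proteins and assays.

The blind spot is established in Y. pseudotuberculosis for a yopH reporter and the modest inhibitor compound 3 (C3, CAS 443329-02-0). Practical experience with piericidin A1 is similar. One uncertain exception is INP0010, which lowers the reporter despite looking modest in plates, but is toxic and looks stronger on gels. Other reporters or species may also be affected.

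Before trusting another reporter, test C3 at a dose that cuts secretion by 30–50%, starting at 50 µM. Include DMSO and 50 µM compound 4 (CAS 138323-28-1), a strong inhibitor. Measure the reporter and secreted effector in the same low-calcium cultures, in three biological replicates, correcting for density. If either compound lowers only secretion, screen by secretion. If both clearly lower both readouts, keep the reporter but spot-check non-hits. Without modest inhibition by C3, the reporter is not cleared. This detects the problem, not its cause.

A yop reporter screen is right when you want only transcription inhibitors or strong blockers of apparatus assembly. Compounds that block only delivery into host cells require a cell-based assay. If you want secretion inhibitors more broadly, including modest ones, make secretion your primary screen.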